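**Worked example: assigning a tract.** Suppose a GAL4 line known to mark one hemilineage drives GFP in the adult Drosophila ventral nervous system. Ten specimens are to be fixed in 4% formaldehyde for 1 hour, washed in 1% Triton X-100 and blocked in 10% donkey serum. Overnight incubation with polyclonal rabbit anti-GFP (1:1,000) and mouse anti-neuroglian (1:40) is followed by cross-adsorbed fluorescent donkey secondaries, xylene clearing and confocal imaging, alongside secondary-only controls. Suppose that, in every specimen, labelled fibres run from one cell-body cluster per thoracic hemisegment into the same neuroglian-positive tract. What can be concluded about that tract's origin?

Let's sketch the chain of evidence: a known driver marks a cell-body cluster, its fibres leave as a bundle, and that bundle enters a tract outlined by neuroglian. Our assignment depends on the green signal really belonging to the driver's cells.

What separates our specimens from the secondary-only controls? They contain the primary antibodies, so any binding of polyclonal anti-GFP to a native fly protein would appear only in the specimens and wouldn't cancel. It could also repeat in all ten animals. But to mislead us, that protein would have to be confined to one cluster per thoracic hemisegment, fill its fibres continuously and outshine the real GFP. The true hemilineage would also have to be invisible, or we would see two clusters. Flies have no GFP homologue, and background at 1:1,000 after serum blocking is typically faint or scattered. That coincidence is very unlikely. A driver-negative animal stained with both primaries would test it directly, but our reading doesn't hinge on that.

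Could we be seeing the same fibres in both channels because the secondaries cross-react? The primaries come from different species and the secondaries are cross-adsorbed, so substantial crossover is unlikely. Neuroglian also outlines many tracts, so leakage from that channel would give us a broad scaffold instead of one bundle attached to its cell bodies. Shrinkage during dehydration and clearing affects both channels together and preserves that connection.

We can therefore assign the tract to the marked hemilineage: its neurons send their fibres along this tract, repeated in each thoracic hemisegment, and the tract can serve as a neuroglian landmark for them. The staining doesn't show that every axon in the tract has that origin, since bundles can share a route, but the assignment stands.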